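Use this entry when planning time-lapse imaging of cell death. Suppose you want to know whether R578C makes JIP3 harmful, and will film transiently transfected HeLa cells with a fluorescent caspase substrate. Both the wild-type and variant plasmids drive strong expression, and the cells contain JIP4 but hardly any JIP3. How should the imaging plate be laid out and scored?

Overexpressed wild-type JIP3 kills HeLa cells in a JIP4-dependent way, so filming the two constructs alone can hide the variant's harm.

1. Plate vector, wild type and R578C with and without knockdown of this paralog, because knockdown relieves only wild type.
2. Score caspase-positive fractions against vector given the same siRNA, to account for siRNA effects.
3. Blot sister wells for knockdown and matched expression, since less protein can mimic rescue.
4. If only R578C stays toxic, confirm with another siRNA and report support for a toxic gain of function.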